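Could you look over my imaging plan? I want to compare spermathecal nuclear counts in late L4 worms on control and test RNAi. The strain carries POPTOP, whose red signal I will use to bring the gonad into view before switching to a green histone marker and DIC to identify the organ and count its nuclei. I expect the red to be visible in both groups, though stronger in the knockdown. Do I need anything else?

A hasty write-up might call the stronger red signal increased Wnt activity, but your question requires no such claim. Multicopy POPTOP can brighten in the L4 gonad even when an activator such as LIT-1 is impaired. That matters when genes are classified by intensity. Since labs see different outcomes, such work calls for a local check with LIT-1 mutants and identically shifted controls, along with POP-1 localization and cell fate.

In your plan, red fluorescence only guides you to the right place. The answer comes from counting green nuclei, so the relationship between brightness and signaling cannot change it.

Pick animals at the same L4 substage by vulval shape, find the gonad in red, and adjust that channel's exposure as convenient. Collect a stack through the whole spermatheca, use the same anatomical boundaries in every animal, and count with the treatment labels hidden. Go ahead with the strain you have, and compare the nuclear counts directly.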